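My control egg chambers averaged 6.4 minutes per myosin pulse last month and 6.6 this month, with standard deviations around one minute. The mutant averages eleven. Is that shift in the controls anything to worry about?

No, that looks like ordinary variation. The shift is 0.2 minutes, or about 3%, and only a fifth of your standard deviation. Sampling different egg chambers or a slight difference in room temperature could easily produce it. Your mutant differs by about 4.5 minutes, more than twenty times as much.

Carry on, comparing mutants with stage-matched controls from the same sessions and counting egg chambers, rather than individual pulses, as your replicates.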